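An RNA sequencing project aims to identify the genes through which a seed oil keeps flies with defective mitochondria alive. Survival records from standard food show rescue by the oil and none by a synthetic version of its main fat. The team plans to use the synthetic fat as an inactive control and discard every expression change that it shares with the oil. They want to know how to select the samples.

The gene filter is valid only if the fat is inactive, so work back to how it earned that label.

Standard fly food often contains nipagin, a preservative that can impair mitochondria. On such food, measured benefit equals preservative-free benefit minus any penalty from the combination. A zero can thus mean either no activity or a benefit fully offset. The oil may carry little penalty while a mildly toxic synthetic preparation carries a large one. In that case, the filter could discard the very genes responsible for rescue.

Two unknowns require two measurements. Before sequencing, make fresh food with and without nipagin, each unsupplemented, with fat or with oil. Hold dose and delivery constant. Rear at least five groups of 25 first instars per condition, including healthy flies to expose adverse effects, and log microbial growth.

Calculate penalty = (fat − unsupplemented survival without nipagin) − (fat − unsupplemented survival with nipagin), taking uncertainty from variation between groups. Measure it in your line, since the precedent is a single mutant.

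If the fat rescues without nipagin, collect RNA on that food and treat the fat as an active treatment.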